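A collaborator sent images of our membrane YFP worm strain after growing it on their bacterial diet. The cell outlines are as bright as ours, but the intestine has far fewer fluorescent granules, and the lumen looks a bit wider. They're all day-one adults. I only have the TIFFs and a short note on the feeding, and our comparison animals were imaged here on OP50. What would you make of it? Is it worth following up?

It could be a real dietary effect on gut granules, the autofluorescent lysosome-related organelles that show up in the YFP channel. It's worth following up, though the images can't establish it because diet, lab and microscope all changed together.

First ask whether their worms were alive or heat-fixed. Brief fixation at 95°C nearly eliminates gut autofluorescence and rounds the normally flat lumen, while membrane-anchored YFP generally stays bright, so it could explain everything you see. Nearly straight worms in the TIFFs would be a clue. If they used heat, ask for live images before testing diets.

The other alternative is the optics. A narrower emission filter, or 514 nm rather than 488 nm excitation, can suppress granule autofluorescence while leaving YFP bright. The wider lumen could reflect bacterial accumulation or altered feeding, but focal plane and coverslip pressure also change its apparent width.

Check the TIFF metadata, and ask for their acquisition settings, mounting method, growth temperature and a culture of the bacteria. An OP50 image from their microscope, prepared the same way, would be the quickest test, since equally sparse granules would point away from diet.

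Then grow synchronized animals on both diets in your lab, including untagged N2 to separate autofluorescence from YFP vesicles. Image about 20 per group live on each of three days, matched by time since L4, and score granules and lumen width blind in the same gut region. Add DIC and polarized light to help distinguish missing granules from dimmer ones.

If the difference holds, pursue it, starting with whether the lumen is packed with bacteria. If it disappears, I'd put it down to preparation, imaging or culture conditions.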